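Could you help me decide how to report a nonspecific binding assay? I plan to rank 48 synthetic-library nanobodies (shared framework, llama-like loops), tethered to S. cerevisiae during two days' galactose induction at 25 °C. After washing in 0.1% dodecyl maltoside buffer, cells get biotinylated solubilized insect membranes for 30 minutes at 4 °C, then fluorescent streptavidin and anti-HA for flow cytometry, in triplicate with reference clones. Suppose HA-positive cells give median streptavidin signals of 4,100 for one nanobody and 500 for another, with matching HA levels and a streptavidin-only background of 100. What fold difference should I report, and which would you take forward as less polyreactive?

Subtracting the background of 100 leaves 4,000 and 400, and matching HA levels mean that display does not explain the gap. Could the brighter nanobody simply be unfolded? That would require much of it to be misfolded while reaching the surface just as well as the other. Yeast secretory quality control tends to reduce display of misfolded proteins, nanobody frameworks are generally robust, and cold, mild detergent is unlikely to unfold them, so this is no reason to discount the difference.

Report a **tenfold difference in background-subtracted nonspecific binding signal**, with the spread across your triplicates, and take forward the nanobody that read **500** as the less polyreactive one.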